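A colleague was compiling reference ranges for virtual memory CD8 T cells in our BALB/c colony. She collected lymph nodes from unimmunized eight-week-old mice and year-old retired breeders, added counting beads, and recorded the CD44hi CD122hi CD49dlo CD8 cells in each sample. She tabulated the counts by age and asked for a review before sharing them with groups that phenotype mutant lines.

Counts like these arise by adding up every cell with a shared surface profile, whatever its function. In C57BL/6 spleen, this profile covers both virtual memory cells and many Ly49+ regulatory CD8 cells. The regulatory population is largest near the age of her breeders and later shrinks, whereas virtual memory cells continue to build up. It also seems to persist without T-bet, which virtual memory cells require. Her table could therefore exaggerate the age difference and mislead anyone assessing a mutant.

She should stain fresh samples with the Ly49 antibody 14B11 in a separate channel and divide her final gate into negative and positive cells. Each animal's virtual memory count is its original gate count multiplied by its own Ly49− proportion. Both subsets deserve a reference range.

Laboratories have not all seen the same pattern, and Ly49 receptors differ among strains, so BALB/c nodes need their own validation. She should check antibody staining on NK cells against naive CD8 cells, then confirm that Helios is concentrated in the Ly49+ subset. Absent staining alone would not prove that regulatory cells are absent.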